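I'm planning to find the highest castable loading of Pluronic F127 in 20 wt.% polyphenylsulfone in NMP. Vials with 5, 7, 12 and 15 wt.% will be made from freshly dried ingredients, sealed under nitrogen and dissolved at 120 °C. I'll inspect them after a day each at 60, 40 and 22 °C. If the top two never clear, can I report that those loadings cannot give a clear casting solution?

A referee would ask about water contamination, which your drying and sealing already answer.

My concern is that you would be declaring something impossible after searching only from ambient upwards. When a mixture is more miscible cold than hot, its single-phase region can lie entirely beneath the range examined. And if it separates slowly, a uniform state reached down there can be carried back to the bench and used.

Your 12 and 15 wt.% vials should indeed stay cloudy at all three temperatures. That would show that they are two-phase under those conditions, but calling them uncastable would set your ceiling too low and discard two workable recipes.

For this polymer concentration with 10–15 wt.% F127, the two-phase region extends from 20 °C to around 200 °C, where the solvent boils. Yet a trip to about −16 °C and back gives a clear, metastable solution.

Add that trip after your last heated stage. Gently remix any layers, leave the sealed vials in the freezer overnight as a first attempt, and don't be put off by gelling. Give them a few hours to come back to 20–25 °C with no bath or hotplate. Extend the cold hold if they are still hazy. Then score transparency and smooth flow, cast straight away with room-temperature tools, and report the castable loading separately from the equilibrium limit.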